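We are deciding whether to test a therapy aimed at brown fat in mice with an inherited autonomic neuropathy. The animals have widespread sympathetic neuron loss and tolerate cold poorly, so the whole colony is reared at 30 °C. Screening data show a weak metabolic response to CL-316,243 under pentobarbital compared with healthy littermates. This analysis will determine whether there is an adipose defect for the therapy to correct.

The decision will rest on unanesthetized measurements. Sympathetic loss can make normal fat appear weak under pentobarbital, probably through inadequate oxygen delivery, although evidence is sparse. Mice will acclimate for about 90 minutes at 33 °C, receive saline as a handling control, settle, and then receive 1 mg/kg CL subcutaneously. We will compare sustained increases in energy expenditure within sex, adjusting for body mass. Therapy testing will proceed only if a deficit is corroborated by respiration in freshly dissociated brown fat, depot mass, or thermogenic proteins.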